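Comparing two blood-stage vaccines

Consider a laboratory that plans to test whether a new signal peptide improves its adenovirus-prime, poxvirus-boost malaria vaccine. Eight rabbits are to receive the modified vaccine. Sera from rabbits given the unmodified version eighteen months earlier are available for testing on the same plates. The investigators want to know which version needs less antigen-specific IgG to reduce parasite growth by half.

The design needs a fresh group given the unmodified vaccine. Rabbit cohorts on an identical regimen can differ two- to threefold in potency per microgram, even when older sera are reassayed, which could manufacture or obscure an improvement. The cause is unknown, and the evidence is too sparse to say how often this occurs.

The investigators should randomize one batch among both vaccines and negative controls, match the time from boost to bleed, and assay everything together. They should reserve the old sera for checking the assay and judge the signal peptide solely on the concurrent groups.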